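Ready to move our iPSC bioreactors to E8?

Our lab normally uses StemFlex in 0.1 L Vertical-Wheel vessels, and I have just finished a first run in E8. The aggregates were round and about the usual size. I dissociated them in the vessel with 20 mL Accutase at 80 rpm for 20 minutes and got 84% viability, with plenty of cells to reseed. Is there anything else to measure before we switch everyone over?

Measure what fraction of the cells your harvest recovers, using a gently dissociated sample as the reference, before you switch. A stirred harvest that collects nearly everything in one medium can lose a third to two-thirds in another and still read above 80% viable. Cells that lyse or get caught in released DNA are never counted, and normal aggregate size won't warn you.

Set up a spare E8 vessel next to a StemFlex one and do this at each harvest.

1. With the wheel suspending everything, usually at 40–60 rpm, pull 3 mL. Write down the volume remaining.
2. Spin the sample down and give it 20 minutes in 1 mL Accutase at 37°C. Flick every five minutes and pipette it apart only at the end. Count three times and divide the mean by three to get pre-harvest cells/mL.
3. Harvest as usual. You want evenly cloudy liquid, so note strings, leftover clumps, or odd clarity.
4. Work out recovery as 100% × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume).
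5. Compare it with a limit set from replicate StemFlex harvests. Chase any shortfall, even with enough cells to reseed.

Low recovery is tempting to blame on overdigestion, but the tube had the same 20 minutes in enzyme. Fast stirring in a small volume is the first suspect, so a shorter digest alone may not help. Stirring until the clumps vanish is risky too, as cells can be lysing while clumps persist.

Try slower stirring, gentle dissociation outside the vessel, or several Pluronic concentrations during culture. Shear is still a hypothesis and these fixes are untested, so keep StemFlex meanwhile. The evidence is narrow, and E8 may do fine with your line, particularly with adaptation or more feeding.

Switch once recovery, fold expansion, and morphology hold for at least three vessel-to-vessel passages with your intended harvest. Log cumulative expansion should climb in a straight line over time.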